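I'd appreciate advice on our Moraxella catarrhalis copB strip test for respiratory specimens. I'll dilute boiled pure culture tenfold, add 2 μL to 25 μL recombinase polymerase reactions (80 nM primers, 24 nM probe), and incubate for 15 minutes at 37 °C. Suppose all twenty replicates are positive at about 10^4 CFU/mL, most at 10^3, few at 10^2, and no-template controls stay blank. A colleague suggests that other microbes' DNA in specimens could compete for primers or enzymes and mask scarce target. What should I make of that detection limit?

With 2 μL per reaction, your three dilutions deliver about 20, 2 and 0.2 CFU. If each CFU supplied one target, random sampling alone would give roughly 100%, 86% and 18% positives. That closely matches your pattern, suggesting that the assay is limited mainly by whether a target enters the tube.

Your colleague's mechanism needs a substantial amount of competing DNA. Recombinase reactions can be inhibited by background DNA, generally at tens to hundreds of nanograms or more. Even a specimen with 10^8 other bacteria per mL would contribute about 2 × 10^5 genomes, or roughly 1 ng. Each primer is present at 2 pmol, about 10^12 molecules, giving millions of copies per competing genome, and the recombinase is also in large excess. Unrelated DNA would consume those primers appreciably only if it amplified efficiently, which is unlikely with a specific copB pair. Competition from ordinary respiratory flora is therefore unlikely to shift a limit measured in tenfold steps.

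Report the analytical detection limit as **about 10^4 CFU/mL of boiled culture, or 20 CFU per reaction**, with 20 of 20 replicates positive and blank no-template controls. The true 95% point probably lies between 10^3 and 10^4 CFU/mL, and intermediate dilutions would locate it if you need a finer figure.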